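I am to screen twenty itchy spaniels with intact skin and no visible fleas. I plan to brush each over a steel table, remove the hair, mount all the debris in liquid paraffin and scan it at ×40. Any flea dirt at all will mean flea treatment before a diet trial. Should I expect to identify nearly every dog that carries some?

My answer may hang on spotting one small object in a crowded field. Such objects are probably easy to pass over even when magnified, whereas a stain that spreads beyond its source draws the eye. Here the object is a crumb of dried blood, which stays compact in oil among the skin scales. So I should expect too few positives, and some dogs would start a diet when they need flea control.

On lightly contaminated dogs, wet paper finds dirt more often than microscopy does. I will halve the debris while it is dry, scatter one half on white blotting paper, add three drops of water and let it dry for ten minutes. Then I will tap off the debris and look for reddish halos. The other half goes under the microscope, and one halo or one characteristic particle makes the dog positive.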